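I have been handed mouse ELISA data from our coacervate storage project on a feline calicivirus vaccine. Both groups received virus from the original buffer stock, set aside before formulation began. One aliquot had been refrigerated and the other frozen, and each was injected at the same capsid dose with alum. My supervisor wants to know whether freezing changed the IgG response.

My first question is whether any poly(lysine) or poly(glutamate) reached these mice. Virus recovered from those coacervates would make me expect less IgG with alum, even at full infectivity, possibly because leftover chains cover epitopes or compete for adjuvant. But these aliquots were set aside before formulation and never met either polymer. That concern does not apply.

I will compare log titers as usual, then back-transform the mean difference and its confidence interval. I can read the resulting frozen-to-refrigerated ratio as the effect of freezing.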